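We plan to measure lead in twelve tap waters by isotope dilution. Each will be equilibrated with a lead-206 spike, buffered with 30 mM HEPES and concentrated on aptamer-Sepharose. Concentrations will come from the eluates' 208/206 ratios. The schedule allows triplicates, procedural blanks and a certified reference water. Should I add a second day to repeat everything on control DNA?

Passing trace ions over so much charged material does invite retention at unintended sites, which make up in number what they lack in strength. In dilute HEPES, DNA sorbents hold divalent metals with little regard to sequence. That misleads anyone who takes recovery as evidence of recognition, and it is why such work calls for control DNA, with loading and washing in 5 mM MgCl₂ at pH 6.0.

Your answer, though, comes from a ratio fixed before the sample reaches the cartridge. Backbone, support and aptamer each collect the two isotopes essentially alike, and any cadmium or cobalt that comes along lies at other masses. Nonspecific retention may well occur, but it cannot shift that ratio. Keep the HEPES and your existing schedule, and skip the second day.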